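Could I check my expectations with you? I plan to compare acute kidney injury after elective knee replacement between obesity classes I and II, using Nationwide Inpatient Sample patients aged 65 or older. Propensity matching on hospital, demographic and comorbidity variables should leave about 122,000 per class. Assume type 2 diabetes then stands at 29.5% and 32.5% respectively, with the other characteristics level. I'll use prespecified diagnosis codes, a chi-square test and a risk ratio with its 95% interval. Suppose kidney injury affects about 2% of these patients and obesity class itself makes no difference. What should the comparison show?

If this comparison gave a wrong answer, it would be a significant excess of kidney injury in class II despite apparently successful matching. Working backwards, the obvious suspect is diabetes. The gap between 29.5% and 32.5% is a standardised difference of about 0.065, which passes the usual 0.1 balance check, yet diabetes raises kidney injury risk and a large sample can detect small biases.

The size of that bias can be estimated. If diabetes doubles the risk, the spurious risk ratio is 1.325/1.295, or about 1.02. If it raises risk by half, the ratio is about 1.01. With around 2,440 events per class, the standard error of the log risk ratio is about 0.028, so significance requires an observed ratio near 1.06. Diabetes would have to raise risk roughly fivefold to move the expected result that far, which is implausible with the other comorbidities level. A realistic effect lifts the false-positive probability from 5% to roughly 7–13%.

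Balance checks would also miss an error in sample size. If 122,000 were a weighted national estimate, treating it as independent records would make the interval less than half its proper width and magnify the importance of the imbalance. The plan describes matched patients, however, so this needs only confirmation that the counts are unweighted.

The comparison should therefore show kidney injury in about 2% of each class, with class II higher by roughly 0.03–0.05 percentage points on average. The expected risk ratio is about 1.01–1.02, with a 95% interval of roughly 0.96–1.08, and the chi-square test will most likely be non-significant. Adjusting for diabetes in the matched sample would remove the small tilt, but is unlikely to change the conclusion.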